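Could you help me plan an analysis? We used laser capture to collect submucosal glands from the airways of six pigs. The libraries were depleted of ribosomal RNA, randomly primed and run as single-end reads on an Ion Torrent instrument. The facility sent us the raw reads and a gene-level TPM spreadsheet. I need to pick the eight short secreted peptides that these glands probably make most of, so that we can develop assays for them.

Base your choice on coverage of the coding regions. Your libraries sample along transcripts, so, whatever the instrument, the spreadsheet includes reads from 3′ untranslated regions (UTRs). A long, heavily covered UTR can carry a gene into your eight despite very little peptide-coding RNA.

Start with spliced alignment to the pig genome, and correct any candidate's coding boundaries that conflict with the reads. Apportion reads with several matches, and merge paralogues that cannot be told apart.

Next, total the bases aligned within each coding region and divide by its length. Working in bases also accommodates your variable read lengths. For each pig, divide this depth by the sum over all coding genes and multiply by one million. Rank on the average of the six.

Finally, browse the read tracks for your best candidates and those far from their spreadsheet positions. Require coverage of the mature peptide, and let go of genes that stood high only through UTR reads.

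This rests on reasoning and sparse evidence, so try mass spectrometry on gland fluid before investing in assays.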